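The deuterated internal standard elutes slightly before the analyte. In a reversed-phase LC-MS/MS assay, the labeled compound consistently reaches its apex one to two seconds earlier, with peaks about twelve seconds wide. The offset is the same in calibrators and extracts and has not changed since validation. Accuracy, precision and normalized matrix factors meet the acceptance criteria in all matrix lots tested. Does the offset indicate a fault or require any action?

No, this is the normal deuterium isotope effect and needs no corrective action. Deuterated compounds interact slightly less strongly with reversed-phase columns, so they often elute a little earlier.

An offset matters only if the two compounds experience different ion suppression. Your peaks largely overlap, and the acceptable normalized matrix factors across lots show that the internal standard is compensating properly.

Note the expected offset in the method, make sure the acquisition and integration windows cover both peaks, and continue routine monitoring of internal standard response. Recheck matrix factors if you change the chromatography or introduce a new matrix. A carbon-13 or nitrogen-15 standard would coelute more closely, but is worth buying only if those checks fail.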